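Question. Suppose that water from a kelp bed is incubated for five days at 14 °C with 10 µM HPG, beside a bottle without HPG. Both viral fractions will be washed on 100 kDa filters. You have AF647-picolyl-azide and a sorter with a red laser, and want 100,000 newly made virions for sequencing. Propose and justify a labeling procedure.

Model answer. Chlorophyll overlaps AF647, but the bottle without HPG will reveal its contribution and allow the gate to be set accordingly.

The harder problem is the size of the targets. Anything that carries few labels gives a signal close to instrument noise, so staining that is ample for a larger object may fail to distinguish it. Here, a 30-minute click borrowed from bacterial work could leave many new virions among the negatives, and their genomes would go to waste.

I would therefore begin with a long reaction, without oxygen and with very little dye, which can give brighter virions against a lower background. Excluding oxygen preserves catalytic Cu(I), and dilute dye probably sticks less while taking longer to react. The DNA remains usable for amplification and sequencing.

After bubbling every solution with argon, I would bring each concentrate to about 250 µL with fresh cocktail, giving 0.1 µM azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. Both tubes would stand closed, with little headspace, for six hours in the dark at room temperature. I would then wash, counterstain with SYBR Gold and sort within 12 hours, collecting events above the control.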